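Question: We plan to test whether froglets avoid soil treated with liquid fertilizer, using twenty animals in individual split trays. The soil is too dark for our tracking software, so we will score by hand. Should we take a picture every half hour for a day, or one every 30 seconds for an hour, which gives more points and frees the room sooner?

Best answer: Your options differ in how long an animal gets to show a preference. Whenever a test closes before the slower subjects respond, they get lumped with those that cannot respond. Microbiologists meet this with Campylobacter isolates that blacken a sulfide test strip by day five, but are called non-producers if read on day three.

A froglet crouching where you put it is like that still-white strip. Photographing it 120 times adds little, and twenty such animals could make an aversive fertilizer look acceptable. I can only suspect this for froglets on soil, but toads on sand can show roughly 50% occupancy in the first hour with pesticides they clearly avoid over 24.

Take the full day, with infrared overnight, because the span matters much more than the number of pictures. Check that each animal visits both halves, plot cumulative occupancy, and keep going if it drifts. Treat a first-hour null as unresolved, since even a tight confidence interval cannot exclude strong avoidance afterwards.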